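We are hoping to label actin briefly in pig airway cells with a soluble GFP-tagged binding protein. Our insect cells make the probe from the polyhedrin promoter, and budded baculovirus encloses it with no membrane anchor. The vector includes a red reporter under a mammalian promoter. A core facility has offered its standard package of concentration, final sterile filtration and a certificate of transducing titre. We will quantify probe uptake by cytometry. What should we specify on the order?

Ask the core to change its finishing procedure. The standard package suits gene delivery, but filtering the concentrate can leave particles that still transduce while bringing in far less free probe. Such a batch would earn its certificate and could still fail to label your cells.

Specify that the only filtration is of clarified, unconcentrated supernatant through 0.45 µm PVDF. Staff should then work aseptically, pelleting at 80,000 × g for 90 minutes and gently taking up each 35 mL's worth in 1 mL of ice-cold sterile PBS at pH 7.4. That suspension goes straight into vials. Request a microbial culture, since sterility is not assured, and a replacement for any contaminated lot.

Make acceptance depend on GFP in recipient cells after 4–8 hours, with the red reporter scored separately at 24 hours. Include both HEK293T and your airway cells. A bright vial proves little, because leaked probe also fluoresces.

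If they supply it frozen, request 5% glycerol and storage at −80 °C, then repeat the uptake assay on a thawed vial.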